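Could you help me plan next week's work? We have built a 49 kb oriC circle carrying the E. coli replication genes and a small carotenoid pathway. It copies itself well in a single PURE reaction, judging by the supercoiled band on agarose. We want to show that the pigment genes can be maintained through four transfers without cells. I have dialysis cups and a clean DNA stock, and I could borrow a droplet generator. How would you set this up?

Try the cups first, with 8% (w/v) dextran 200,000 on both sides of the membrane in every round.

Plain transfers risk accumulating shortened circles that keep oriC, shed your pigment genes and replicate faster on shared proteins. Droplets would contain them, but they probably originate through breakage and religation during incubation. Limiting their formation by crowding can therefore be enough for a short series.

Dialyze 10 µl containing 50 pM circle against 150 µl across a 6–8 kDa membrane, shaking for nine hours at 37°C. Let an aliquot finish replicating with supercoiling and repair enzymes, then quantify its full-length supercoiled band against standards. Divide output by input, and dilute the unpurified reaction by that factor into fresh mix.

Carry a dextran-free series alongside for at least three rounds, because the two may initially look alike. You want steady amplification with no strengthening lower bands.

The mechanism is unproven and your cargo needs its own check, so sequence the final DNA, including the pathway and origin. Borrow the droplet generator if smaller circles accumulate despite dextran.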